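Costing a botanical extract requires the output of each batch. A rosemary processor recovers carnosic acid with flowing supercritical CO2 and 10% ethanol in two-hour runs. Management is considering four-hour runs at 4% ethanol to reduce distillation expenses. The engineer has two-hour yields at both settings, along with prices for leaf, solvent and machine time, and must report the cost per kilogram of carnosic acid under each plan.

The cost depends heavily on the four-hour yield, which has not been measured. Assuming that both fluids eventually recover the same amount can make the new plan look falsely cheap, because a leaner fluid may level off lower.

Obtain timed fractions over at least four hours at each setting. Express cumulative yield per gram against F = flow × time / leaf mass, and fit Y = A × (1 − exp(−kF)), allowing each setting its own plateau A and constant k. Work at production values of F, since a large vessel receiving little solvent per gram may still have much to gain.

Proposed output equals the two-hour output at 4% multiplied by that same setting's gain from doubling. Divide the full batch cost by this output.

An already flattened curve adds only about a tenth while running costs per batch roughly double. A climbing curve may approach current output. The literature contains both patterns, so establish which this leaf follows, and test any low plateau by re-extracting the spent leaf at 10%.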